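Seeing bright rings after antibody staining, one might conclude that clumps of huntingtin protein are hollow. Another antibody lights up the same clumps throughout. The first one's site is probably less available in the core, for reasons still unknown.

Faint staining can also make a well-expressed HIV envelope protein seem rare, when a sugar chain is overhanging the antibody's site. Both misreadings take the availability of one small patch as evidence about the whole molecule.

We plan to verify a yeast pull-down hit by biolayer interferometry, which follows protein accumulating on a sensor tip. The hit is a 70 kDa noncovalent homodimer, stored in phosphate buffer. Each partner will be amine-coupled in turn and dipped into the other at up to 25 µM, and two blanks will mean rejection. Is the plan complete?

This verdict also rests on one patch, which gives no signal if neighbouring material covers it. The bait stands where the antibodies did, and the contact between subunits resembles the clump's interior. A hit captured as free subunits could therefore be wrongly rejected.

In surface plasmon resonance, a dimer can fail both orientations while its monomer binds, probably through that contact. On tips this remains a suspicion, and since the bait is the only relevant probe, test it by separating the subunits. Couple the dimer sparsely, and after two blanks try a 30–60 second dip in 10 mM glycine, from pH 3 toward pH 2. Back in buffer, the loading signal should roughly halve. Then retest bait alongside an unrelated protein, treating a negative as unresolved unless dissociation is confirmed.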